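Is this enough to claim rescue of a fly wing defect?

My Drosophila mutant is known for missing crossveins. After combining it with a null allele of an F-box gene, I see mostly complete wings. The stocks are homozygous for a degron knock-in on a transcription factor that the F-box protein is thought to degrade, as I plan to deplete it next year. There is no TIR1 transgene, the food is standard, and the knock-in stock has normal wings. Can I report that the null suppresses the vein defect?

Not yet, because your rescued flies have three genetic changes. A degron can lower a protein roughly tenfold without auxin or TIR1. Normal wing development may tolerate that, while your mutant responds strongly. Having the knock-in in every stock therefore does not cancel it, and its link to your F-box protein is a reason to check.

1. Make the two most informative stocks first: the vein mutant with the knock-in, and the double mutant without it.
2. Measure the transcription factor in tagged and untagged wings at matched developmental stages. Use an antibody against the factor, because an anti-degron antibody cannot see your reference.
3. Score wild type, each single mutant and the double, with and without the knock-in. Raise all eight genotypes under the same conditions.
4. For each background, calculate the fraction of complete wings in the double minus the fraction in the vein mutant. Estimate uncertainty from independent crosses. The published phenotype cannot stand in for your tagged single mutant.
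5. Assign the credit. If the untagged double is rescued, the null is a suppressor. If the tagged vein mutant is already rescued, the knock-in is one. Both can be true. If only the combination works, report a joint effect.
6. If the tag matters, test dosage. Restoring normal expression should reverse its rescue, while lowering the untagged factor another way, such as partial RNAi, should reproduce it.

Should the untagged double show no rescue, the F-box gene could still be involved. Removing a degradation factor stabilizes its other substrates too, and one might disrupt veins by another route. If you have a candidate, disable that route and test the null again.

The tenfold figure rests on limited evidence and does not predict your protein's behavior. Many tags are harmless. If abundance and mutant phenotypes match the untagged controls, interpret your crosses normally.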